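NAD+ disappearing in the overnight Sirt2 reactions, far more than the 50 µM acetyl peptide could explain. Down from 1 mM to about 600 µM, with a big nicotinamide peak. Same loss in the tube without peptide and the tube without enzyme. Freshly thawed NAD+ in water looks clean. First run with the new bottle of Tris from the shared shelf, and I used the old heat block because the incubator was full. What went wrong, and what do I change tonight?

Most likely the NAD+ broke down chemically because the Tris is too alkaline or the block runs hot. Both release nicotinamide, and your controls clear the enzyme, peptide and NAD+ stock. Some overnight loss is normal at pH 7.5 and 37 °C, but 40% is too much.

Measure the pH of the complete reaction mix first, since unadjusted Tris base sits above pH 10. Then put a thermometer in a tube of water in the block and watch it for an hour, as old thermostats can overshoot. If both pass, suspect microbial contamination of the shared bottle.

Tonight, use fresh, filtered 50 mM HEPES or Tris, adjusted to pH 7.5 at reaction temperature, with your usual salts and a new NAD+ aliquot. Incubate at 37 °C in the incubator or a thermocycler with a heated lid. Alongside, run four tubes of 1 mM NAD+ without enzyme, covering suspect and fresh buffer in both the old block and the reliable heater. Compare them with a time zero sample, and the loss will follow the culprit.

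You may not need an overnight reaction at all, because 1 µM active Sirt2 should convert 50 µM of a good acetyl substrate within an hour or two. Check at two hours and stop if it is finished, judging by deacetylated peptide, since nicotinamide also counts NAD+ breakdown.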